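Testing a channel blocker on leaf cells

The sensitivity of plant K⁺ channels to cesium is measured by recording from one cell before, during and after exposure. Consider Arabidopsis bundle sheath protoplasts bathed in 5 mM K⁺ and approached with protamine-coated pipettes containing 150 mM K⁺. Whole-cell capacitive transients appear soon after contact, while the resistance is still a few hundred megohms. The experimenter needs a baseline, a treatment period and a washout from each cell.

Set the command to 0 mV before contact, and return there for 20–30 seconds between sweeps. The customary hold near the K⁺ equilibrium potential is risky when these cells open without a gigaseal, because inward current often grows until the cell dies. At 0 mV, K⁺ channels remain open, yet the current usually falls and levels off within ten minutes. Take the baseline only then. Brief negative test pulses are tolerated. This practice rests on limited experience, so compare drift and survival in pilot cells before adopting a more negative hold.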